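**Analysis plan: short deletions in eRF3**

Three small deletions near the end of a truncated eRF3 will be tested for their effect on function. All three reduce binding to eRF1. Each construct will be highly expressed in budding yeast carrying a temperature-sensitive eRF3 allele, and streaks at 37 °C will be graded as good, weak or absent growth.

These weak binders will share the cell with inactivated eRF3, which may persist. Such mutants can score lower than they do after depletion, possibly through competition for eRF1 or their own heat sensitivity. Evidence is scant and inconsistent between labs, so we will repeat the streaks in a blot-verified depletion host at 37 °C and 30 °C. Good growers will be included, since resident copies of self-assembling proteins can conceal defects. We will assign grades from the depletion host and call recovery only at 30 °C heat sensitivity.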